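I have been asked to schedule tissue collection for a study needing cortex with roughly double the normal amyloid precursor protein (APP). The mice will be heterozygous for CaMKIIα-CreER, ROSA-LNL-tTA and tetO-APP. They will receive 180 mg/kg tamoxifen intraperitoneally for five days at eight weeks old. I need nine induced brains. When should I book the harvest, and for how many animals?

The timetable depends on three alleles working in series. That would trouble me if the expected output were borrowed from a reporter or a different converter, because a part that excels with one set of partners can fail with another. For unknown reasons, ztTA can do just that with this driver and responder, leaving no detectable cortical transgene despite its stronger promoter.

Our converter, though, is ROSA-LNL-tTA, and this driver, responder, age and dose are the very conditions in which it gives a little over twice endogenous cortical APP. I am not extrapolating, and the level meets the need.

I'll book the harvest for two weeks after induction. Since this regimen may kill about one young mouse in ten, I'll induce eleven, and collect the usual controls alongside them.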